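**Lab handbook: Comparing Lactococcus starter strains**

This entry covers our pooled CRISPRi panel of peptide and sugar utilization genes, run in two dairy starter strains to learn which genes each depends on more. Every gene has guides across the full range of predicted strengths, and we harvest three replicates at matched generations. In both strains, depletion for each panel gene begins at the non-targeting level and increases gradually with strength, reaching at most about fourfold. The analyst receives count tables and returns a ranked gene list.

1. Convert counts to log2 fold changes relative to non-targeting guides, so that both strains share a baseline.

2. Consider where the curves begin. When weak guides already drive a gene close to the fitness floor, strain differences survive only at the weak end, and fitted fitness at zero strength needs its own test. Our panel starts at control level and declines gradually in both strains, so area alone is suitable.

3. Fit a sigmoid to each gene in each strain, with strength scaled from 0 to 1. Fitting across guides softens errors in individual strength predictions.

4. Average the fitted difference, strain B minus strain A, across that range. This signed area captures the broad gaps that gradual responses produce. A negative value means that strain B depends more on the gene.

5. Calculate 95% intervals by paired bootstrap, including replicate variation, because cultures differ even within a strain. Control false discoveries across the panel, since many genes are tested.

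6. Plot mean fitted fitness in one strain against the other to reveal any global shift, then return the genes ranked by area.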